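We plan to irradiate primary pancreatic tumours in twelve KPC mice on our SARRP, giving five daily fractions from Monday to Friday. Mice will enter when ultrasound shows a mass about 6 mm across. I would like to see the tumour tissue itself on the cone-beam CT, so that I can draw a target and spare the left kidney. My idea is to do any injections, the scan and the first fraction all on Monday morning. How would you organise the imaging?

Move the injection to Sunday, and use Fenestra LC. Although it is a liver contrast agent, it accumulates in these tumours and makes them patchily bright 24 hours later. If you inject on Monday and scan an hour afterwards, you will see vessels but no clear tumour outline. Without contrast, the mass blends into nearby organs, even with extra projections.

1. On Sunday morning, inject Fenestra LC intravenously, trying the supplier's dose first.
2. On Monday morning, scan at settings such as 60 kV, 0.8 mA and 1440 projections. Allow roughly 6 cGy for the scan.
3. Find the unevenly enhanced mass. The liver and spleen will also be bright, so identify them by shape and position.
4. Draw around the whole mass, including its dim parts. Tumour can be as dim as kidney or as bright as liver, so a brightness threshold could leave some of it outside your target. Equally, a bright patch is not necessarily cancer.
5. During the week, look at the remaining contrast before giving any more. The tumour can stay detectable for at least six days, by which time its border is the brightest part.
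6. To verify targeting, give a separate tumour-bearing mouse 4 Gy and collect tissue an hour later for γH2A.X staining. The tumour should be positive and the spared kidney negative. Take the adjacent duodenum too, since it can also be irradiated.

If you only needed an outline, you could give 250 µl of iohexol intraperitoneally about eight minutes before each scan, using your ultrasound to identify the mass. That is cheaper, and Fenestra LC is not known to locate tumours more accurately. Since you want the tumour tissue itself enhanced, book the Sunday injection and contour the entire mass on Monday.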